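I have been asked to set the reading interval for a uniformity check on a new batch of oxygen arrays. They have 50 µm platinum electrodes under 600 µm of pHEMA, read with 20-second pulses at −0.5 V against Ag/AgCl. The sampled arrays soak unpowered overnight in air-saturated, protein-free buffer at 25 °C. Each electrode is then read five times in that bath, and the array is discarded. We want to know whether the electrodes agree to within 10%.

The usual choice is to wait a few minutes for oxygen to diffuse back and then read again. Its flaw is that replenishment does not guarantee stable sensitivity. Under thick pHEMA, hundreds of pulses can make the current grow, by something like two thirds over a day of readings 2 minutes apart. The sensors also diverge, which would spoil a uniformity check. For a long run, I would set the interval by limiting the total pulses.

These electrodes, though, receive only five pulses in their whole working life. At roughly 0.1% per pulse, that comes to about 0.5%. The rate is a loose estimate, but even double that would be small beside our 10% limit. There is no long train of pulses to build up drift, so the ordinary recovery wait is the right basis. Hourly readings would only waste the afternoon.

I will go ahead as follows.

1. I will keep the bath air-saturated and at 25 °C, since both oxygen and temperature affect the current. The overnight soak gives this slow coating ample time to equilibrate.

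2. I will take the five readings 5 minutes apart, with identical timing for every electrode.

3. I will average the last 5 seconds of each pulse, well after the initial charging transient.

4. On the first array, I will check whether later readings fall below the first. If they do, oxygen may not have recovered, and I will extend the wait for the remaining arrays.

5. I will calculate each electrode's mean magnitude and use the scatter of its five readings to judge repeatability.

6. I will compare each mean with the batch mean and flag any electrode that differs by more than 10%.

Each series will take about 20 minutes, and I can report the currents without a drift correction.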